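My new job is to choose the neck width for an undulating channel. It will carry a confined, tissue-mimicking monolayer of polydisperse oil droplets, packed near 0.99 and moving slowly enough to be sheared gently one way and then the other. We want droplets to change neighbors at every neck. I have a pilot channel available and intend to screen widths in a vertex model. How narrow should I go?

I should fit the model's swap distance to pilot yielding before choosing widths. In ℓ = α√((1−φ)/ρ), with packing φ and droplets per area ρ, the classical α ≈ 2 misplaces yield. I'll tune α to the elongation where shape change carries half the shear, expecting around 4. That's only a calibration, since swapping before junctions touch remains unconfirmed. Simulations start failing at ℓ√ρ = 0.3, meaning α = 3 here. If the fit needs more, I'll skip the screen and test necks until droplets reach the measured yield elongation.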